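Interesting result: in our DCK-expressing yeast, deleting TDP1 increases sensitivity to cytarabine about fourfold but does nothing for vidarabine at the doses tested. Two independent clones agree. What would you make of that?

My reading is that Tdp1 repairs cytarabine damage in your strain, while the vidarabine result may simply reflect too little active drug. Tdp1 can remove araC from DNA 3′ ends, and TDP1-deficient vertebrate cells are also cytarabine-sensitive, so fourfold in two clones is believable.

The key question is whether vidarabine inhibits the parent at all. DCK activates it much less efficiently, and two flat curves tell you little. If they are flat, add human adenosine kinase (ADK), since ADK plus DCK sensitizes yeast to both drugs. Markers permitting, use defined medium lacking thiamine, adenine, uracil and leucine, where phosphorylation is the main barrier. Extend the doses toward 1 mM as solubility allows. Uptake could differ in your background, so add ENT1 if the response stays weak with both kinases expressed. Then compare the drugs at equal inhibition of the parent. If full vidarabine curves still overlap, the difference is real, suggesting that araA is removed by another route, such as proofreading, or acts mainly through polymerase inhibition.

For the cytarabine effect, the most informative next strain is a top1 tdp1 double mutant, tested beside both singles, because incorporated araC can also trap Top1. If deleting TOP1 abolishes the extra sensitivity, Tdp1 is probably clearing trapped Top1. If sensitivity persists, direct removal of terminal araC is more likely.

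In the same experiment, check rescue by wild-type and catalytically dead TDP1, and confirm similar DCK levels, since both clones could have inherited higher expression.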